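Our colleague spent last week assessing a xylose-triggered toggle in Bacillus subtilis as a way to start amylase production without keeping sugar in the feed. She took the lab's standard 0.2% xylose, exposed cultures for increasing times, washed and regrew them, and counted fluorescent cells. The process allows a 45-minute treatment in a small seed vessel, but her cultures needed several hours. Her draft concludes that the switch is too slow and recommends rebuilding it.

Rebuilding is premature, because she has established slowness only at 0.2%. A concentration suited to prolonged induction can fail as a brief pulse. Quintupling the inducer can take an E. coli toggle from hours to approximately half an hour, although her Bacillus circuit needs its own test. She should pair 0.2, 0.5, 1 and 2% xylose with 15, 30, 45 and 60 minutes and her successful duration, washing and scoring as before. She can judge the switch once extra xylose stops helping or hinders growth, at a dose the vessel can receive.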